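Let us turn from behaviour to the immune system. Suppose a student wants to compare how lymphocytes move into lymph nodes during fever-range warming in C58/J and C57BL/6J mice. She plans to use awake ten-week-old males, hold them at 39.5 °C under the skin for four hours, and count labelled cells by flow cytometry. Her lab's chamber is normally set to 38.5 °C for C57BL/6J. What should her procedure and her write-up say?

Her cell counts need matched body temperatures. C58/J males, though cooler at rest, reach her target at just 33.5 °C and can overshoot 40 °C at her usual setting. With a removal limit from her veterinarian, she should monitor two or three beside C57BL/6J at 33.5 °C, warming further only if they plateau low. If four-hour records bear it out, she can safely write that the strains reached matching body temperatures at different air temperatures, giving both. Writing that hyperactivity caused the difference would go too far. She should try the cooler C58/J setting before counting any cells.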